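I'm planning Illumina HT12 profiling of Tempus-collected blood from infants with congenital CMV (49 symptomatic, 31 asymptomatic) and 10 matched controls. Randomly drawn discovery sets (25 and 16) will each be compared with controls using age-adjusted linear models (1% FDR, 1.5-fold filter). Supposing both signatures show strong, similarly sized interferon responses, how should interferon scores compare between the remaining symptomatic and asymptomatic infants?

An interferon score averages many co-regulated transcripts, so it is much steadier than any single probe, and random allocation means that discovery and remaining infants sample the same populations. Could an unrepresentative draw have produced the signatures? With 25 and 16 infants, chance can shuffle borderline genes and modestly inflate effect sizes, but a few unusual patients are very unlikely to create a strong, coordinated response at 1% FDR in both sets.

Scored on the same genes, the remaining 24 symptomatic and 15 asymptomatic infants should therefore have similarly elevated, broadly overlapping values. Expect the score to separate infected infants from controls, with little ability to tell who has symptoms.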